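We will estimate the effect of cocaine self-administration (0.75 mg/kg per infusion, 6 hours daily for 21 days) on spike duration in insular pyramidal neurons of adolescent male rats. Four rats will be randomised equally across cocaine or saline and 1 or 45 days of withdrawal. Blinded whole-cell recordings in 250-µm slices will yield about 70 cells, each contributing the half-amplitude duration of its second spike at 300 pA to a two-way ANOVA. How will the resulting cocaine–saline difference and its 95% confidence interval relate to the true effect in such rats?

Spike duration depends on a neuron's sodium and potassium channels, but also on things shared by every cell from one rat, including its genetics, stress history, drug intake, slice health and recording conditions that day. Cocaine is assigned to rats, so its effect has to be judged against variation between rats. Recording more cells sharpens the estimate for each animal without averaging away that animal's peculiarities.

Could we still treat the cells as approximately independent? That would require almost no variation between rats, because each supplies about 17 or 18 cells. As a rough illustration, if rat identity accounts for 10–30% of the variance, the true standard error will be about 1.6–2.4 times the reported one. A nominal 95% interval would then contain the true effect only about 60–80% of the time, and with no real effect we would obtain significance in roughly 20–40% of experiments.

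Randomisation and blinding mean that the cocaine–saline difference should not lean systematically in either direction. However, it compares just two rats with two others, so it could fall far from the true effect or have the wrong sign. Its confidence interval will very probably be too narrow.

Reanalysis cannot rescue the full design. With one rat per combination of drug and withdrawal time, four animal means are used to fit four parameters, leaving no degrees of freedom for error. A mixed model likewise cannot separate rat variation from the group effects. Dropping the interaction leaves one degree of freedom and assumes that cocaine's effect is the same at both times.

We will therefore report these four animals as a descriptive pilot. To estimate the effect, we will need several rats per group, provisionally six to eight subject to a power calculation, analysed as animal means or with rat as a random effect.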